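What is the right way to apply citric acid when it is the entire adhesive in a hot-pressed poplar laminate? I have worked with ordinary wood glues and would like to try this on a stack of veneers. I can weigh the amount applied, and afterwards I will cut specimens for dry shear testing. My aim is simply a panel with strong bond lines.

Treat one face in each joint and leave the face it meets untreated. That pairing bonds well. The familiar habit of coating both sides lets you down here, because two equally treated poplar faces delaminate severely.

For five plies of 2–3 mm, spray one side of four sheets with about 134 g/m² of 50% aqueous solution and mark it. Dry at 60 °C for 6 hours. Lay the sheets marks up, grain parallel, and cap them with the bare fifth. Press at 180 °C through 1.5, 3.0, 1.5 and 0.5 MPa, held for 5, 10, 2.5 and 2.5 minutes respectively. Then check for delamination and measure dry shear. If a joint opens, first look for an upside-down sheet.

The two-face failure is known only from a short, unquantified observation, and could reflect either acid placement or acid quantity. Neither half coats on both sides nor a heavier single coat can be assumed safe. You can check by pressing one-face, two-face and split-dose panels identically. Until yours show otherwise, stay with the single coat.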